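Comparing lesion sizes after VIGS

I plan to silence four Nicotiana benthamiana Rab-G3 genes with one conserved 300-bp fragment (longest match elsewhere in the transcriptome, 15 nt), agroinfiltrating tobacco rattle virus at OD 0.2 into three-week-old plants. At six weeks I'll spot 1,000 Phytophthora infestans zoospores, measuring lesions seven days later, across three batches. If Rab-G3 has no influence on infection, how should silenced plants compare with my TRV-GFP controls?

The detail that stands out is that these plants will have carried a systemic virus for three weeks before they meet Phytophthora. TRV can affect growth and defence, so it could alter lesion size regardless of Rab-G3. To create a difference between your groups, however, it would have to affect them unequally. Both receive the same virus and Agrobacterium dose at the same age, and TRV-GFP carries an insert, which avoids the harsher symptoms that empty TRV vectors tend to cause. The viral background is therefore essentially shared.

The fragment could separate the groups if it silenced an unrelated gene involved in infection. Silencing is guided mainly by small RNAs of 21 to 22 nucleotides that need extensive pairing with their targets, so a longest outside match of 15 nucleotides makes meaningful off-target knockdown unlikely. Silencing all four Rab-G3 genes together is the intended effect, and it means your conclusion will apply to them as a group.

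If Rab-G3 has no influence on infection, the silenced plants should therefore develop lesions about the same size as the TRV-GFP controls at seven days, with a similar proportion of inoculation spots becoming infected. Absolute sizes may shift noticeably between batches as zoospore vigour and humidity vary, but the two groups should move together, with small differences that have no consistent direction.

Compare equivalent leaves within each batch, treat the plant as the replicate, and include batch in the analysis. With knockdown confirmed by the usual RT-qPCR, reproducibly larger lesions would suggest that Rab-G3 helps restrict infection, while smaller ones would suggest that it supports infection.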